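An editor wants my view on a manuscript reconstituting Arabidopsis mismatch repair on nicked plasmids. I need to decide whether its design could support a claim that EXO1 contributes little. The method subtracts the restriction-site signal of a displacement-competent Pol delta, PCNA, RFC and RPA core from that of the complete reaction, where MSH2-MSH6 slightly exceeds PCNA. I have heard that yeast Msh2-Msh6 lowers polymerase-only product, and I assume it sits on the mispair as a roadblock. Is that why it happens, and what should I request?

With budding yeast proteins, the displacement background drops almost to zero once Msh2-Msh6 slightly outnumbers PCNA, and adding Exo1 or Rad27 restores product. A core lane and a complete lane can therefore have similar yields even when the complete reaction depends heavily on its nuclease.

My roadblock idea does not fit, because suppression occurs without mispair binding. Strong suppression does require Msh6 to interact with PCNA. That makes depletion of available PCNA an attractive guess, although needing the interaction does not prove that mechanism. I should not present it to the authors as settled, nor assume that plant proteins act like yeast ones.

My first request will be three reactions without nuclease, at the authors' own concentrations: core, core plus MSH2-MSH6, and core plus MSH2-MSH6 with PCNA in clear molar excess. Product that is made, lost and regained would demonstrate suppression in Arabidopsis, whatever its mechanism.

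Second, I want the core alone, with MSH2-MSH6, with EXO1, and with both, side by side at the original PCNA level and shown before any subtraction.

Third, they should quantify total cut DNA and mature product separately and show the whole gel. A displacement flap slows one fragment and leaves the other unaffected, so equal totals could represent quite different products. I will also ask them not to treat yield or normal mobility alone as proof of mismatch recognition.

Fourth, if they find suppression, they should first try recalculating EXO1's contribution as the complete reaction minus MSH2-MSH6 without EXO1. Their present calculation would in that case remove too much and could itself produce the small effect they claim. If MSH2-MSH6 leaves the background unchanged, their subtraction can stand.

I will recommend major revision and make acceptance of the EXO1 claim conditional on these controls.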